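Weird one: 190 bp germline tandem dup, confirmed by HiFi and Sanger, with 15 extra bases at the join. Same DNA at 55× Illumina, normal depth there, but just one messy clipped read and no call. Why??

My best bet is that the junction sequence amplifies or sequences badly on Illumina. The extra 15 bases should make it easy to tell from the reference, but even a distinctive junction goes uncalled if few reads cross it cleanly. Normal depth can hide this, because it includes noisy reads and reads from either copy. A heterozygote at 55× should give roughly 20 clipped reads and about 50% extra depth across the duplication. Depth is noisy over 190 bp, but missing both signals suggests the reads were lost before calling. A hairpin, homopolymer or very GC-rich stretch could explain this and your one messy read, though counts alone won't identify the mechanism.

The next possibility is that the reads exist but were misplaced or filtered, especially if the segment lies in a repeat. An aligner can send them to another copy or absorb the junction as mismatches and a small indel.

The quickest test is to search the raw, untrimmed FASTQs for a few 25-mers spanning each edge of the insertion, taken from your HiFi consensus, in both orientations. Check that they match the Sanger sequence and are absent from the reference, and count a few unique flanking 25-mers as controls. A heterozygous junction should give about half the control count. To confirm, realign to the reference plus a contig carrying the duplicated allele with 2 kb flanks, and count reads crossing the join without mismatches or indels. Fewer than about five at your depth suggests poor sequencing.

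If you get plenty of hits, follow those read names through trimming and into the BAM. Relax whichever filter removed them, or use the realigned reads. Then try an assembly-based caller such as GRIDSS, or genotype the known allele with Paragraph.

If you get almost none, look at reads approaching the join from each side. Quality collapsing at the same base, often on one strand, points to sequencing failure, which more depth or another caller is unlikely to fix. No such reads suggests the fragments dropped out, so a PCR-free library is worth trying if this one was amplified. Before remaking anything, compare SNPs with the HiFi data, since a file or library swap can happen even with the same DNA.

Either way, trust the HiFi and Sanger result, and use PCR across the whole duplication to type other samples. The carrier band will be 205 bp larger.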